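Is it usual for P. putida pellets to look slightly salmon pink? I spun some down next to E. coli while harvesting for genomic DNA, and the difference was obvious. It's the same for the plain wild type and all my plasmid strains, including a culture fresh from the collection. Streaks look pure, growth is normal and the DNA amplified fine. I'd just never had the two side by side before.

Yes, that's normal. P. putida pellets are often pale salmon or pinkish beside the cream of E. coli. The color is generally put down to heme proteins, especially c-type cytochromes, which aerobically grown E. coli largely lacks, and it only becomes obvious once the cells are packed together.

With the same shade in your wild type and a fresh collection culture, plus pure streaks and normal growth, there's nothing to chase. Go ahead and use the DNA.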